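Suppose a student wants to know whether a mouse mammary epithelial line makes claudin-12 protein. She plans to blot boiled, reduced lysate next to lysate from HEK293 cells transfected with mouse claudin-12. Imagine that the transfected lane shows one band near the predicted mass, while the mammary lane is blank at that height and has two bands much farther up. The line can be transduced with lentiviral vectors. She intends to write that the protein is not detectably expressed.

**1. Does her blot support that conclusion?**

No. The control shows that the antibody recognizes claudin-12 and where the protein runs in transfected HEK293 cells. An endogenous claudin can run at several times its predicted mass, even after boiling and reduction, while the transfected version runs as predicted. Whether that happens with this claudin in these cells has to be tested. For now, both upper bands are unconfirmed candidates.

**2. What experiment would identify the right band?**

She should find out which band depends on claudin-12 expression.

First, she makes three cultures, two carrying different shRNAs against claudin-12 and one carrying a non-silencing control. She harvests them at matched confluence and differentiation, since claudin levels can change as cells mature.

Next, she lyses them in RIPA buffer with protease and phosphatase inhibitors and adds LDS sample buffer with 100 mM DTT. She divides each sample, heating one half at 100 °C for 10 minutes and warming the other to 37 °C.

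Finally, she loads all six samples at 20 μg per lane, using gel and transfer conditions that cover roughly 15 to 250 kDa. She probes the membrane uncut and images each lane from top to bottom. Immunostaining of parallel cultures should also weaken with knockdown.

**3. How should she read and report the outcome?**

She should use the band that falls with both shRNAs, whatever its height. If it runs high only in the boiled halves, she should suspect aggregation and stop boiling. If nothing falls, she should verify the knockdown by qPCR before rejecting the antibody.

Dividing a high apparent mass by the predicted mass would not give a subunit count, since an oligomer, an aggregate and a covalently modified form are all possibilities. She should report a knockdown-sensitive band, state its apparent mass, and describe how she prepared the sample.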